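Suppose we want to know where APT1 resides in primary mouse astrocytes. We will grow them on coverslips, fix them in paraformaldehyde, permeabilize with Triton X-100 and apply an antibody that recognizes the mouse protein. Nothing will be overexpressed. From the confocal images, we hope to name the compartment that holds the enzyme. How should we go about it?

An image records where antibody binds after sample preparation. In cultured human cells, Triton staining can miss endogenous APT1, while retrieval with SDS and heat reveals mainly mitochondrial staining. Results differ between labs, so let us test our astrocytes. We stain control and APT1-depleted cells both ways. For retrieval, we replace Triton with 30 minutes in 5% SDS at pH 9.0, followed by 5 minutes at 95°C. Specific signal disappears on depletion. If Triton gives such a signal, we keep Triton. If only retrieval does, we locate the enzyme using retrieval.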